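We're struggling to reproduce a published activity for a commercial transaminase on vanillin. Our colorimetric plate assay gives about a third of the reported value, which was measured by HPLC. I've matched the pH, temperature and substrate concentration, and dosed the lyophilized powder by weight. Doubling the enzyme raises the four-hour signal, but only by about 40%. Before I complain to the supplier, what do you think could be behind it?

My best bet is that your four-hour reading underestimates the initial rate. Doubling the enzyme should double the blank-corrected signal, so a 40% rise means that either the reaction or the detection is leveling off. I'd hold the complaint until you've checked these, in order.

• The reaction may be slowing through substrate depletion, equilibrium, product inhibition or enzyme decay. Use less enzyme and earlier readings to stay below about 10% conversion, and include fresh PLP, typically 0.1 to 1 mM.

• The color may not track product. Dyes can saturate or precipitate, and vanillin and PLP can add background at short wavelengths. Subtract no-enzyme and no-vanillin controls, prepare standards in the full reaction mixture, and dilute into the linear range. If your donor is 2-(4-nitrophenyl)ethylamine, its red suspension is only semi-quantitative. Seal with clear adhesive film and shake upside down to collect the solid as a transparent layer, then read upright at 440 nm through the same film each time. Stay below 1 mM product in 200 µL, and check linearity with vanillin.

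• The assays may use different chemistry. If your color comes from a different amine donor, that alone could explain a threefold gap. Match the published donor, its concentration, the cosolvent and any coproduct removal.

• Equal weights may not contain equal enzyme. Powders include salts, stabilizers and often host protein, so check whether the published activity is per milligram of powder or protein. Run a Bradford assay and compare the lot's stated activity. This could contribute to the gap, but wouldn't explain the poor response to doubling.

The quickest test is one plate with your usual loading, a half, a quarter and an eighth, measured at 0, 5, 10, 20, 40, 60 and 240 minutes alongside standards. If the standards flatten, detection is limiting. If they are straight but the time courses bend, recalculate from early slopes that scale with loading. Adding fresh enzyme to a stalled well helps too, since a restart points to inactivation.

If the gap survives, run the published method exactly and have a few samples analyzed for vanillylamine by HPLC. Also try the supplier's own quality control assay. Falling short of the certificate in that assay gives you good grounds for a replacement lot.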